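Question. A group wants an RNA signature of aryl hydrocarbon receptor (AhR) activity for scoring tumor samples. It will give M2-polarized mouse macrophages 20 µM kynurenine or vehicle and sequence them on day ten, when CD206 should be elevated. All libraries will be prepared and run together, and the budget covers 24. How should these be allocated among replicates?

Model answer. Batch effects are a natural concern, but processing the libraries together largely removes them.

The larger issue is that a late response to a metabolizable compound is being equated with one receptor. Cells can generate new signals from such a compound, and replication only measures the mixture more precisely. Twelve pairs could thus yield a reproducible "AhR signature" containing genes driven by a kynurenine product.

The day-ten CD206 rise is likely due to quinolinate made by the macrophages, through a proposed NMDA receptor, Foxo1 and PPARγ route. Spend the libraries on four mice with six conditions each: vehicle, 20 µM kynurenine and 20 µM quinolinate, all with and without the kynurenine 3-monooxygenase inhibitor UPF648. Check that the inhibitor lowers quinolinate before sequencing. Classify genes as conversion-dependent if the block removes their response to kynurenine but spares their response to quinolinate. Take those whose kynurenine response survives forward as candidates for an AhR knockdown test.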